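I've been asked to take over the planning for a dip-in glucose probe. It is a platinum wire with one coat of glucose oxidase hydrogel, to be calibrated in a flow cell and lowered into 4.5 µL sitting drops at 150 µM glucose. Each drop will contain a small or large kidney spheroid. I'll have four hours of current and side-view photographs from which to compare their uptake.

A quick conversion with the flow-cell slope would risk making every spheroid look less hungry than it is. Oxidase coatings shed peroxide, which accumulates in tiny unperfused drops and contributes current. I expect that with this wire too, but some arrangements are hardly troubled. My priority is therefore spheroid-free drops, plus a companion wire coated without enzyme, in each run.

If the companion picks up a lot, I'll get the remaining volume fraction from the photographs, multiply the background-subtracted current by it, and try a·exp(−kP·t) + c·exp(−k·t). My opening bet is that the faster rate is glucose loss, k, leaving kP for peroxide clearance. I'll need real exponents, and I must deduct the probe's own consumption from k.

Should the large spheroids pull the current down sooner, heavier glucose use would be my favorite explanation, ahead of diffusion delays or cells scavenging peroxide. I'll reserve extra drops for a glucose assay at one, two and four hours, and let those values overrule the probe in any dispute.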